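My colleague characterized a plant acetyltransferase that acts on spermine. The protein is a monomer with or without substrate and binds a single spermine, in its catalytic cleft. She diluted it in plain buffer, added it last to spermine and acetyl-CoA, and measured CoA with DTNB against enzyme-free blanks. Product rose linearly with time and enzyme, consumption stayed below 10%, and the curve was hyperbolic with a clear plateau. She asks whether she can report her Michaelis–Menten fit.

She can report it. Order of addition is a concern with SpeG acetyltransferases, where polyamine also occupies an allosteric site between subunits and may prime the enzyme. Diluting those enzymes without polyamine and adding them last can greatly understate their efficiency, so they are kept with polyamine and started with acetyl-CoA.

Her protein stays monomeric and binds spermine only where it acetylates it. It has no site between subunits to fill, so that concern does not apply. Plain buffer and an enzyme start were reasonable choices, and her linear time courses and low substrate consumption support treating the measurements as initial rates.

She should convert blank-corrected absorbances to CoA using thiol standards and fit v = Vmax·S/(Km + S), where S is the spermine concentration. Dividing Vmax by the enzyme concentration gives kcat, and kcat/Km gives the efficiency. These are apparent constants at her acetyl-CoA concentration, which she should state along with the temperature, buffer, order of addition, and uncertainties.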